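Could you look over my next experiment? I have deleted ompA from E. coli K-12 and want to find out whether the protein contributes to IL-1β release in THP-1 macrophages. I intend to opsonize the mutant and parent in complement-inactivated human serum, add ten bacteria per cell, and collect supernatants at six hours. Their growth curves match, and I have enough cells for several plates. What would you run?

Add uptake measurements, because ten bacteria offered per cell can leave different numbers inside, and surplus mutant could hide weaker induction. Run each strain opsonized and unopsonized, with cytochalasin D or vehicle. After 30 minutes, kill external bacteria with an antibiotic validated for both strains, then wash, lyse and plate. Read IL-1β from parallel wells.

Equal release despite more internal mutant suggests masking if blocking entry lowers release. If plating confirms the block in both strains but IL-1β is unchanged, don't blame uptake. A serum effect alone is insufficient, since opsonization can itself suppress IL-1β.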